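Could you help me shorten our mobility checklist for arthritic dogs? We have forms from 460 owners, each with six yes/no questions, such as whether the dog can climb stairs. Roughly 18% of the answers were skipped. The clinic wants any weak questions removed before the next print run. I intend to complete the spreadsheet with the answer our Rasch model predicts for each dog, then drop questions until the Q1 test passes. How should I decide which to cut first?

Cut nothing until you have tested fit with the skipped answers left empty. A predicted yes or no is a fixed function of the other answers, whereas the model expects chance variation. Refitting does not repair that mismatch. At your level of skipping, Q1 could reject a sound checklist roughly half the time, sending you after questions that have nothing wrong with them.

1. Fit the Rasch model by marginal maximum likelihood, letting each dog contribute whichever answers its owner gave. Calculate scalability H from pairwise tables. Expect slightly lower reliability and a modest excess of Q1 rejections. Report the difficulties from this fit.

2. If the clinic needs a filled spreadsheet, estimate each dog's mobility θ and each question's difficulty δ. Calculate p = 1/(1 + exp(δ − θ)) and enter "yes" when a fresh uniform random number between 0 and 1 falls below p. Do this only for forms with at least four of the six answers, retaining the others as they stand. Even these draws can distort the spread of difficulties.

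3. Repeat Q1 on the fully answered forms as a check on fit. Be wary of their parameter estimates, because owners of the stiffest dogs may skip more, making the remaining dogs look too mobile. Your data cannot exclude that.

4. Generate many datasets from the fitted model. Remove 18% of the answers, at random in one version and more often for less mobile dogs in another. Run your entire analysis, and compare rejection rate, H, reliability, latent variance and difficulty spread with their values before removal.

Consider cutting a question only if the misfit exceeds what those simulations produce. The last step matters because this guidance rests on limited evidence from short yes/no scales. If skipping does track mobility at your rate, none of these options can be trusted on every index.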